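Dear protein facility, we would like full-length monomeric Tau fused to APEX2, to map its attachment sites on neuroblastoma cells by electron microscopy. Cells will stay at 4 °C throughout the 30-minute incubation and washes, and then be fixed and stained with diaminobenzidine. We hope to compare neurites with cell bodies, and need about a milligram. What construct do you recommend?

Dear colleagues, most people would worry about internalisation, but keeping the cells cold suppresses that. Our concern is that you must extend one end of a protein and then treat it as unchanged. Ends often take part in a protein's work, so additions there can create or destroy activities. In yeast, a small terminal tag can make extra copies of a protein cure a defect that untagged copies cannot, for unknown reasons.

Your extension is a 27 kDa enzyme, and the activity at risk is attachment to the membrane. Here the known danger is loss, so unstained membranes could be mistaken for membranes without binding sites. Placed at Tau's N-terminus, APEX2 can remove detectable binding even though the heparin-binding repeats are preserved, probably by occluding an N-terminal binding region.

We recommend the C-terminal fusion, and will also supply the opposite orientation and free enzyme. Before any microscopy, titrate the three at matched molarity around 200 nM in serum-free medium, using your cold incubation. Immunoblot retained protein beside the inputs, subtract the free enzyme signal, and image the fusion that shows dose-dependent binding.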